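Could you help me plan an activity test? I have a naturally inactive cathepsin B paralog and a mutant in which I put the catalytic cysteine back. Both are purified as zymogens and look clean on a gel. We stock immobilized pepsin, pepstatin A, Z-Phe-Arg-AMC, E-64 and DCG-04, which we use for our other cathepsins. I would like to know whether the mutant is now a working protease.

A quick verdict based on E-64 or DCG-04 could label a working enzyme dead. The paralog's other substitutions remain, so it may cleave substrate yet resist inhibition, escape labeling and rapidly digest itself.

Process mutant and parent identically, sampling within the first few minutes. Stop each sample with pepstatin, remove the beads and measure initial rates immediately. Call it rescued if cleavage is reproducible and rises with processing and enzyme concentration, while the parent and a pepsin-only mock stay at background. Verify on a gel that the processed parent survived.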